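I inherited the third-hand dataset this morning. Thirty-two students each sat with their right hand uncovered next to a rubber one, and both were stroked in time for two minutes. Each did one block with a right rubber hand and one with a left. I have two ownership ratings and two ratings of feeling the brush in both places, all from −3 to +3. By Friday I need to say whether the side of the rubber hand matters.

Averaging all four ratings could hide the answer. With their own hand in view, people can feel the brush in both places about as strongly with a wrong-sided rubber hand, even while owning it less. The touch items would then water down the difference.

I will average only the two ownership items, subtract left from right for each student, and test those differences against zero with a t-test. Touch gets its own secondary comparison, since evidence that it holds steady is limited. If it stays high, that won't mean the control failed.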